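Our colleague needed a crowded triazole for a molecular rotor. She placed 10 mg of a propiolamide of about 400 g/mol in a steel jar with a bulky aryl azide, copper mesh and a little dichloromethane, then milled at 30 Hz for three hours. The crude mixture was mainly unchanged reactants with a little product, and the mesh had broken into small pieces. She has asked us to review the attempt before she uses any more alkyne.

Most people would abandon the mesh and reach for a copper salt. She should first add sodium ascorbate and allow 6–8 h. Leaving out the reductant feels logical, since the metal has to be oxidized to become active Cu(I). Nevertheless, ascorbate can roughly triple a bulky pair's early yield, and the extra hours can turn a modest yield into a good one. It may free Cu(I) from the oxide layer and keep it reduced, but the mechanism has not been established.

We recommend the following repeat.

1. Assess the azide's sensitivity to heat and impact. Remove any leftover sodium azide, because it forms explosive products with both copper and dichloromethane.

2. Wash the mesh with 1 M HCl, water and acetone. Dry it and cut 5 mm squares.

3. Put five 3 mm balls in a 1.5 mL steel jar. Add 10 mg alkyne (0.025 mmol), 0.0375 mmol azide, 5 mg sodium ascorbate (1.0 equiv) and 80 mg mesh. Prepare a matching jar without ascorbate.

4. Add 0.23 µL dichloromethane per milligram of solids including mesh, which comes to roughly 25 µL.

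5. Mill at 30 Hz. Determine conversion at 3, 6 and 8 h by NMR against an internal standard, and carry on for as long as it improves.

6. Inspect the copper. Etching suggests activation, whereas breakage alone does not.

7. Rinse out with dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

If she also tries a salt, she should compare it at the same milling time, since a long mesh run beating a short salt run says nothing about speed. This advice rests on limited milligram-scale evidence, and the copper loading is not optimized. Her matched jars will show whether it holds for the rotor. Any scale-up should be gradual and shielded, with a fresh time course.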